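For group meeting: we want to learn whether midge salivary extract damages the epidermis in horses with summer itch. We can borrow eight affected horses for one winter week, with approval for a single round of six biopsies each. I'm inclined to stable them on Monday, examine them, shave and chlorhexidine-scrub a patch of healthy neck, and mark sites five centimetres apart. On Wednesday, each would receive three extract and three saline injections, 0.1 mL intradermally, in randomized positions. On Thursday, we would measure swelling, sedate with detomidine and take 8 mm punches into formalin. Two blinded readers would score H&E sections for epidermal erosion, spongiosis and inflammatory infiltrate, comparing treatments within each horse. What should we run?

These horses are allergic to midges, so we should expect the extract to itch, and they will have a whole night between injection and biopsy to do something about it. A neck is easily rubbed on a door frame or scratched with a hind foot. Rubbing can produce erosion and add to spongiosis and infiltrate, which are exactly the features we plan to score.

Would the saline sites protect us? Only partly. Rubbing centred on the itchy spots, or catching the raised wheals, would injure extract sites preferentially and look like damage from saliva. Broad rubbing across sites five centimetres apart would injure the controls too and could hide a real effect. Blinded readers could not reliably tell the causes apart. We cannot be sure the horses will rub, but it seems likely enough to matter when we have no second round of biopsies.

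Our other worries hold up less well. Sensitization should survive the winter, and such small injections should stay apart. One worry does remain, though. Even under a perfect shield, would the saline sites have an intact epidermis on Thursday? We plan to scrape and scrub that very layer on Monday. Three days might sound long enough for recovery, and only limited experimental evidence from horse skin suggests otherwise: shaved, chlorhexidine-scrubbed patches can still carry microscopic ulcers and perivascular inflammation at that point. Like broad rubbing, this could raise scores everywhere and conceal an effect of saliva, and looking at the neck would not rule it out.

We will therefore clip the patch gently on Monday, omit the scrub, and leave any shaving until the horses are sedated for biopsy. From injection onward, a rigid shield held off the skin will keep them from rubbing. The gentler preparation is sensible but unproven, so after decoding we will look at the saline scores first. If those sites are ulcerated, finding no difference will not show that the extract is harmless.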